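Swapping tyrosine for phenylalanine is meant to show how a protein behaves without a phosphate. I mention it, dear student, because in one bacterial kinase the swap imitates the phosphorylated state instead. Probably the hydroxyl group that it removes is also needed to hold neighbouring subunits together.

Deleting a bacterial gene can deceive as well. If the deletion cannot be recovered, the gene looks essential, when possibly you have just reduced expression of essential genes beside it. In both cases, the piece removed seems to have had a second job. That brings me to your plan.

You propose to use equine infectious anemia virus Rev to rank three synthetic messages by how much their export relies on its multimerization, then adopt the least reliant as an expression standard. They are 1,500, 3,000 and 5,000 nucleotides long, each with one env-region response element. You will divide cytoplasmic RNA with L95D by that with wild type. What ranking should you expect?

Leucine 95, like that hydroxyl or that stretch of DNA, has other duties, and here we need not guess. L95D disrupts nuclear localization besides self-association. All three ratios should lie near background, so every message will look wholly reliant and your ranking will be mostly noise.

Give L95D a C-terminal SV40 nuclear localization signal, which partly corrects its location, or use the gentler E109K, which needs no such help. Check them under the microscope, and rank across several Rev doses. I would then expect the shortest message to suffer least and the longest most. That is only a tendency, with no universal cutoff, so measure all three and let each result speak for its own transcript.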